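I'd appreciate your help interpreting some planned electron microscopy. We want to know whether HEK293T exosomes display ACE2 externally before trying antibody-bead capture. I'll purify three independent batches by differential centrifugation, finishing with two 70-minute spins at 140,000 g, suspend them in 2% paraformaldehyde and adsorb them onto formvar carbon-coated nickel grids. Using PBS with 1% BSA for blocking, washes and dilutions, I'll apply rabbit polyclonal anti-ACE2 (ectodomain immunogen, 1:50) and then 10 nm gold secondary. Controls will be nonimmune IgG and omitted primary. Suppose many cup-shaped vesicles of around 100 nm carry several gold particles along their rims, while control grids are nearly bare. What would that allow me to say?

Let's follow ACE2 from the cell to the gold particle. It starts as a single-pass membrane protein with its ectodomain facing outside the cell or into the endosome. Budding preserves that orientation, so on an exosome the ectodomain faces outward. Some ACE2 stays in the cells, some leaves with debris in the early spins, and some is shed as soluble protein.

At 140,000 g we pellet vesicles and leave most shed ACE2 in the supernatant, and the second spin removes more. Any remainder could stick to the grid, but we would expect scattered gold, rather than repeated decoration of rims.

Next we fix and adsorb the vesicles. Some wash away, some epitopes are masked, and the surface against the film becomes inaccessible. All of these reduce our count. Could we also tear membranes and label something inside? A few may tear, but we use no detergent or sectioning, and the drying that produces the cup shape comes after labelling. To mislead us, many vesicles would need both antibody-sized holes and inward-facing ectodomains, which is unlikely.

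Finally we add antibodies and count gold. Nearly bare controls argue against general IgG or secondary sticking. They cannot exclude cross-reactivity of this particular polyclonal, which deserves some thought because native HEK293T cells express little ACE2. Still, repeated rim labelling with an ectodomain antibody favours ACE2, and vesicles from ACE2-deficient cells would settle its identity if the antibody is unvalidated.

We can therefore say that a subset of exosome-sized vesicles displays antibody-accessible ACE2 ectodomain on its outer surface, which justifies trying bead capture. We cannot convert gold counts into copy numbers or establish endosomal origin from shape alone. For capture, we should use unfixed vesicles and the same antibody, with nonimmune IgG beads alongside.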